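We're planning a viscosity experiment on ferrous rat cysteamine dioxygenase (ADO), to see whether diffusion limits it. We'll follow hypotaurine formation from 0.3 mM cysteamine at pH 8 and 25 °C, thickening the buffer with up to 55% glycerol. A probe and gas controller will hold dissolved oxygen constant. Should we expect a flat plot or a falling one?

Oxygen starvation is the usual objection to thick solutions, but your controller covers that. You are, however, relying on molar amounts of a substance to act purely physically, and at those levels slight affinities become significant. Even nitrogen, applied simply to squeeze a porous crystal, can lastingly alter its phase change, probably in part because gas stays in the pores.

Your thickener may similarly enter the active site, so I suspect the plot will rise, hiding any diffusion limit. In mouse ADO, 55% glycerol increases kcat/KM about sevenfold, apparently by promoting productive two-point attachment of cysteamine to iron. The rat enzyme needs its own check.

First compare initial rates at 0, 40 and 55%, with enzyme-free controls and product standards for each. If they climb, treat glycerol as an activator and drop the viscosity interpretation. Probe diffusion with both sucrose and PEG-200 instead, but interpret them cautiously, since their slowing of mouse ADO may reflect altered protein dynamics as well as rate-limiting product release.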